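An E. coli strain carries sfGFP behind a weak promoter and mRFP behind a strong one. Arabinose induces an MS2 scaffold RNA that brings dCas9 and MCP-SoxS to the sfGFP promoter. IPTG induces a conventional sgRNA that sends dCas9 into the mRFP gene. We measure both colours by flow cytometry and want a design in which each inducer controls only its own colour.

Green activation requires dCas9 loaded with the activating guide. Let D be free dCas9, A and R the free activating and repressing guides, and Ka and Kr their affinities. At equilibrium, total dCas9 is D + Ka·A·D + Kr·R·D, so the activating fraction is

f = Ka·A/(1 + Ka·A + Kr·R).

No DNA target appears in this expression. If Kr greatly exceeds Ka, as seems true for plain sgRNA, a little IPTG can remove much of the green activation.

Independence requires Kr·R to be small beside 1 + Ka·A. First bring Kr towards Ka by building both guides on the b2 scaffold with one 3′ MS2 hairpin. Position then sets function: about 81 bases upstream of the transcription start activates, while binding downstream of the promoter represses despite SoxS. Next keep R moderate, and provide enough MCP-SoxS for both guides.

These affinities are inferred, and findings differ among labs. Test all four inducer combinations, confirm red repression, and repeat with a targetless repressor. If green drops in that control, lower the repressor's expression.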